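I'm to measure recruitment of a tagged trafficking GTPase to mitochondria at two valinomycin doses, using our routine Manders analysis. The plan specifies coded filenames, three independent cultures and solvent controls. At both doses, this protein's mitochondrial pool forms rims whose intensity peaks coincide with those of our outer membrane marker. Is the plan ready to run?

Biased cell selection during analysis would be the obvious objection, but the files will be coded. What catches my eye is that overlap stands in for arrival, and a stand-in can miss events that don't satisfy its added condition. Ral after CCCP is such a case: its puncta settle beside mitochondria, and overlap understates recruitment.

That failure requires the recruited signal to be displaced from the marker. Here the peaks coincide at both doses, so protein that arrives falls on the pixels I count. These are the conditions in which overlap is adequate. I'll run Manders as written, with the same thresholding rule for all groups, and compare the culture means with their solvent controls.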